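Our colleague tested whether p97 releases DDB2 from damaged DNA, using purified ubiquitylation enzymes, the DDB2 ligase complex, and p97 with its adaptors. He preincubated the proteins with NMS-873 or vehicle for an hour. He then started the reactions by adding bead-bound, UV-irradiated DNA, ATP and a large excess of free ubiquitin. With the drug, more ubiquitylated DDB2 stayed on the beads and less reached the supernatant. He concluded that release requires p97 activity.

A hasty review would reject this result because the inhibitor came before the damage, and would wrongly send him back to redesign the assay. That objection belongs to living cells. There, an earlier block of p97 or the proteasome can sharply weaken induced ubiquitylation, probably because old conjugates sequester a limited ubiquitin pool. More protein on chromatin can then coincide with less modification.

His reactions received excess free ubiquitin together with the DNA, so the preincubation had no opportunity to use it up. He also measured the modified protein directly in both fractions. The usual interpretation stands.

He should finish by calculating the released fraction as supernatant signal divided by the sum of supernatant and bead signals, correcting for the proportion of each loaded. He should compare drug with vehicle across independent reactions and use a reaction without p97 to define spontaneous release.

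If the work moves into cells, he should check induced ubiquitylation with and without pretreatment, since published experience there is mixed. The present assay can proceed unchanged.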